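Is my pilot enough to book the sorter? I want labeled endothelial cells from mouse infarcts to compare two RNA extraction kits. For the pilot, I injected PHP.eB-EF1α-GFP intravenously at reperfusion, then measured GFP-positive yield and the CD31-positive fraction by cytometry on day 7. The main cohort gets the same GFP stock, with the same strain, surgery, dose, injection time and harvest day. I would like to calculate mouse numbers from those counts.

Planning from a GFP-only pilot is the usual approach, and it can fail when the real experiment adds a therapeutic cargo or an injury, since either may change which cells are labeled. Your main cohort adds neither. You piloted the very vector you will use, in the same stroke model and on the same schedule, so go ahead. Divide the endothelial cells needed by the product of GFP-positive cells recovered per mouse and their CD31-positive fraction. Round up, allow for your normal surgical losses and variation, and book the sorter.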